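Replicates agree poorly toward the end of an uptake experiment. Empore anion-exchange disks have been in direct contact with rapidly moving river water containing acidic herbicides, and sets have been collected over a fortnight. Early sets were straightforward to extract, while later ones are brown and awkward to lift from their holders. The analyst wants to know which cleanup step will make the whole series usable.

**Likely cause:** The disks themselves are deteriorating. Without protection, they may last only about seven days in a strong current before they start to weaken. Humic staining makes extra cleanup look attractive, but no treatment of an extract restores a damaged disk.

**Check:** Inspect spare disks daily under your own conditions. The mechanism is unknown, and the timing may differ with the water or the product.

**Remedy:** Do not derive rates from damaged disks. If you only need to detect the herbicides, shorten bare exposures to between one and four days. Otherwise, repeat the calibration behind 0.2 µm polyethersulfone membranes that have been soaked overnight in methanol and rinsed. Expect these assemblies to survive a fortnight.

**Before redeploying:** An intact sampler may still have stopped accumulating linearly, since some herbicides reach half of equilibrium in roughly six days despite the cover. Fit each compound's mass to M(t) = M∞(1 − exp(−kt)) and limit exposure to ln(2)/k, unless including later points leaves the uptake slope almost unchanged. Overrunning that window makes a steady concentration read low.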